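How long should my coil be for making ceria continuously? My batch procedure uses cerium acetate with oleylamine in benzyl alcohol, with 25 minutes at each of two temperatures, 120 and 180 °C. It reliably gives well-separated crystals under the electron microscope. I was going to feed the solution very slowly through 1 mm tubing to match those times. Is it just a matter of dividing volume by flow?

Length matters less than keeping the tube open, and that solution on its own will choke it. Break the stream into droplets with water, then allow the water to boil. It sounds like a fault that needs curing with pressure or less water, but the steam is thought to be what keeps everything moving. Meanwhile, the high-boiling droplets stay liquid and make your ceria.

Join roughly 0.05 M precursor at 2 mL/min with water at 1.5 mL/min in a cold T-piece. Run through three consecutive 3 m sections, at 120 °C, at 180 °C and finally cooling. Leave the exit unrestricted and fixed inside a vented flask, behind a shield in your hood.

You can drop the 25-minute holds. Volume over flow suggests around 40 seconds per section, and even that is unreliable with vapor present, so clock a tracer and let yield guide any change in length.

The crystals should keep their shape and uniformity while roughly doubling in width. Little is known about fouling over long runs, so weigh fractions collected at regular intervals.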